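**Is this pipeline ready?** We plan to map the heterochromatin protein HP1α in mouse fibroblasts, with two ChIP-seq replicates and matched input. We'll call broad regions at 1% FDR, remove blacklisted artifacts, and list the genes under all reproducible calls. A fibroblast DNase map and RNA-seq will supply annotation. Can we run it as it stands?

**Best answer.** You're accepting calls on statistical grounds without asking whether they lie where the protein can plausibly be, and significance alone doesn't tell you how many will validate. For factors that bind accessible DNA, a quarter or more of significant peaks can fall in closed chromatin. These largely fail retesting, for unknown reasons, and inflate target lists, so such factors get a DNase filter.

That argument needs a protein that belongs in open chromatin, however. HP1α binds methylated H3K9 in compact chromatin, so DNase-insensitive calls are just what you should expect, and filtering would discard much of your real signal. Run the pipeline as written, keep all the reproducible regions, and leave the DNase map as annotation.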